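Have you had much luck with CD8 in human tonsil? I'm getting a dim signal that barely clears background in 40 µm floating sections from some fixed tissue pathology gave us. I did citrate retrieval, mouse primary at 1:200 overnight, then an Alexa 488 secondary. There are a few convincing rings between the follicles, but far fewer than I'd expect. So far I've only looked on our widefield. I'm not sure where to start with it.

CD8 is normally strong in tonsil, so those interfollicular areas should be crowded with rings. My best bet is that citrate hasn't unmasked enough of it, especially if pathology left the tissue in formalin for a while. Try Tris-EDTA at pH 9 for 30 minutes at 85 to 90 °C, and let the sections cool in the buffer.

Your imaging is probably costing you too, since fixed tonsil glows in green and widefield haze at 40 µm buries thin rings. Before restaining, put your existing slide on a confocal. Crisp rings throughout would point to haze, rings only at the surfaces to penetration, and weak rings everywhere to retrieval or the antibody.

For the next run, compare citrate with pH 9, each at 1:50 and 1:200. Give the primary 48 hours at 4 °C with 0.3% Triton and rocking, then use an Alexa 647 secondary at 1:500 overnight. Include a section without primary, and use the camera, as you won't see 647 well by eye.

Check the clone as well, because many sold for flow cytometry or frozen sections fail after formalin. C8/144B is a dependable mouse choice. If it's still dim, or widefield is your only option, cut at 5 to 10 µm and ask pathology to run their routine CD8 on the same tissue.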